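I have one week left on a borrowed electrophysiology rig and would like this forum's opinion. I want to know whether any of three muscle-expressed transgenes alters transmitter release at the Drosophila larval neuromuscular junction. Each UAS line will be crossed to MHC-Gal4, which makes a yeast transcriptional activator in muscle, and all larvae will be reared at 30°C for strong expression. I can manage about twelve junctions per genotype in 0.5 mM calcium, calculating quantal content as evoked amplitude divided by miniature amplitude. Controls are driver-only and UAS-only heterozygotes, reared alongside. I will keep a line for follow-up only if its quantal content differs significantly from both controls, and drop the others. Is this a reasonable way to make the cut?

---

Seven genotypes at twelve junctions each means 84 recordings, so there is little room for additions, and the question is whether your rule sorts the lines correctly.

Could an inert line pass? An insertion effect should appear in its UAS-only control, and a Gal4 effect in the driver-only control, so you are reasonably protected. Rearing everything together covers temperature itself. A muscle transgene could change receptor sensitivity, but dividing by miniature amplitude largely handles that, and the low calcium limits nonlinear summation.

Could an active line fail and look just like an inert one? Here I see a real risk. Gal4 is a foreign transcriptional activator, and strong expression is known to disturb some fly tissues. At 30°C, your driver-only larvae may have abnormal junctions, while the UAS-only larvae experience no Gal4 at all. I do not know that this driver shifts release under your conditions, but your rule works properly only if the two controls roughly agree.

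Suppose quantal content is 40 in UAS-only larvae and 28 in driver-only larvae. A transgene that raises release by about 40% on the driver background lands near 40, matches one control and gets dropped. Alternatively, if the driver already depresses release, a transgene acting on the same process may have little left to depress. More junctions would not fix either problem. Even with agreeing controls, twelve junctions at a typical scatter of around 25% will reliably detect only changes of about 30%, and requiring two significant tests loses more.

I would keep the crosses and change the cut. Record driver-only and UAS-only larvae from the first day, interleaved with the experimental ones, and compare the controls with each other. Rank lines by their difference from driver-only, allowing for any shift their own UAS-only control shows relative to the other UAS controls. Drop a line only if the driver looks normal and the confidence interval excludes an effect you would care about. Otherwise call it unresolved and keep the stock. I am confident that is safer, and it costs no extra rig time.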